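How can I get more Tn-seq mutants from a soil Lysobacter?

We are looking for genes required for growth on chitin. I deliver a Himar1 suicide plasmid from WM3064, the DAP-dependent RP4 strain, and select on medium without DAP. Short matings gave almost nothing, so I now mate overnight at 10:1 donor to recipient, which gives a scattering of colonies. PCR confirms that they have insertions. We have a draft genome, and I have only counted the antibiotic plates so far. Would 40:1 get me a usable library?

Raising the donor ratio is the standard response, but it assumes that recipients survive the extra contact. Typical suicide plasmids carry no entry-exclusion gene, so a cell that already has your transposon remains open to one mating after another. The damage can be fatal (lethal zygosis), and on antibiotic plates it looks just like poor transfer.

The most useful change is to **express RP4 trbK from the incoming plasmid**, which limits those repeat encounters.

Start by cloning it with transcription and translation signals that function in Lysobacter. Placing it within the transposon is known to work, although mutants then retain it, with possible effects on growth and future RP4 crosses. If that matters for your screen, compare a backbone version. Any protection from that position should be brief, and it has yet to be demonstrated.

Next, search your genome for restriction systems and CRISPR spacers. Delete or methylate the relevant restriction sites and avoid spacer matches. A cell that cuts up the plasmid loses its protection while the donors carry on.

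Then test the old and new plasmids at 1:1, 10:1 and 40:1, with three replicates each and a mock mating without donors. Use the same recipient inoculum and overnight incubation throughout, since Lysobacter may need a long mating even when protected. Treat 40:1 as exploratory, because the editing evidence stops at 10:1.

Titre everything on DAP-free agar with and without antibiotic, and calculate:

Survival = viable recipients in the mating / viable recipients in the mock.

If survival sinks as donors increase and trbK restores it, you have found the problem. If it stays poor, cut the ratio or duration. If it was always high, expect little benefit.

Finally, pick conditions by absolute mutant count, optimise transposase expression, and sequence junctions to confirm greater diversity.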